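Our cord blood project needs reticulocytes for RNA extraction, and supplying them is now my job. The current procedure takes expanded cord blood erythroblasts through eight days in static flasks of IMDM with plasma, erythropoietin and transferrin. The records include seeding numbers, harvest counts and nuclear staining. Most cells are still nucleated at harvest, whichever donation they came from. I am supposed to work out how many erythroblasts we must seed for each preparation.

Harvest records like these reflect both the cells and the liquid they matured in. Every donation went into IMDM, whose salts and nutrients are unlike those of blood, and that base can restrain differentiation even with 10% plasma. Scaling up from these records could therefore waste scarce material. Human plasma-like medium (HPLM) can roughly double the enucleated share at day 8 while increasing cell numbers. It supports cord blood erythroblasts, although the size of the advantage rests on limited evidence from adult cells.

Before fixing a seeding number, I need to divide at least three donations between the two bases, at equal density and with identical additions and feeds. The additions will be 3 U/mL erythropoietin, 500 µg/mL holo-transferrin and 2% human serum, since less serum costs enucleation. This recipe needs neither insulin nor heparin. Staying with 10% plasma would mean including heparin at 4 U/mL against clots.

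Should the RNA work require serum-free cultures, I can substitute 10 µg/mL low-density lipoprotein, or 2.5 µM cholesterol carried in 0.1 mg/mL methyl-β-cyclodextrin, allowing for a possible small loss of yield. With no cholesterol source, I would be losing cells within three days.

Fresh medium goes in on days 3 and 6. Erythropoietin can stop at the first change, but transferrin and serum, or its substitute, have to last through day 6. I will collect around day 8, when growth has levelled off. The enucleated fraction is the CD235a-positive, DRAQ5-negative share, verified on cytospins. Objects below about 7 µm stay out of the viable count so that expelled nuclei do not inflate it.

For each flask, I will multiply viable count by enucleated fraction and divide by cells seeded. Dividing our reticulocyte requirement by the better medium's yield gives the seeding number, before purification losses. Any estimate I supply sooner will be labelled as applying to day 8 in IMDM, a probably limiting base.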